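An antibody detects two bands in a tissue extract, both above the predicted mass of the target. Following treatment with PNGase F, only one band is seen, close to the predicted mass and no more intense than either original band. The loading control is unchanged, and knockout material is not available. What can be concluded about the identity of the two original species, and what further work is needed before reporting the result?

At least one species appears N-glycosylated, but neither is confirmed as the target. Two glycoforms could have converged, although their signals should then add together. Saturation, poorer transfer or reduced antibody binding could mask that increase. PNGase F converts glycosylated asparagine to aspartate, so a form glycosylated within the epitope may become undetectable even if the antibody needs no sugar. Alternatively, one band could be a cross-reacting protein whose detection requires its glycans.

Before reporting:

1. Repeat beside a mock digest with protease inhibitors, using a dilution series to compare unsaturated, integrated signals.
2. Run a digestion time course to follow convergence, and use Endo H to distinguish immature from mature glycoforms.
3. Confirm identity with an antibody against another epitope far from any glycosylation site, knockdown in suitable cells, or mass spectrometry of both immunoprecipitated bands. Peptide competition alone is insufficient.

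Until then, describe them as immunoreactive bands compatible with glycosylated target.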